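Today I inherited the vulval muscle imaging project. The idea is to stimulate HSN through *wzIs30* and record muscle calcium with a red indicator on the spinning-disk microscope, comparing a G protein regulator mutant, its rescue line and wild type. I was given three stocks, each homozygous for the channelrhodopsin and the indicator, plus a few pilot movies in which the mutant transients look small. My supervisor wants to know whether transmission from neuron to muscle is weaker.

What else could shrink a transient? A badly formed HSN could, and homozygous *wzIs30* produces those in some worms. Reading calcium doesn't get me around that, because the signal still starts in the same neuron. I am tempted to rely on the wild-type stock, but it corrects for the damage only if all three backgrounds are equally prone to it.

I need heterozygotes, then. For each stock I'll build a partner that lacks *wzIs30* but matches in everything else, including the indicator, *lite-1* and *lin-15*. Males homozygous for *wzIs30* go onto those hermaphrodites. Daughters with YFP in their HSNs must be cross progeny, so I'll pick them at late L4 and image after 24 hours on retinal, with retinal-free siblings as controls. Selfing would bring homozygotes back, so each session needs new matings.

I don't know how frequent the damage is, and I haven't found it measured. I'll take YFP stacks of cell bodies, processes and vulval synapses in all three genotypes. If the mutant's remain malformed, I can't blame transmission alone.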